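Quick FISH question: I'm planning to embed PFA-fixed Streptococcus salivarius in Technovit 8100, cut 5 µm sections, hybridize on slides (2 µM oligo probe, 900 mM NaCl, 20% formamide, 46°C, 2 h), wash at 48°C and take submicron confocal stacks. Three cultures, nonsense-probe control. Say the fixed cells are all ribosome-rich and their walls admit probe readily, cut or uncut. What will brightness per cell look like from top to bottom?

With ribosome content and wall permeability taken care of, a depth gradient would have to come from the resin or the optics. The resin stays in place during hybridization, so I'd ask whether probe can reach the buried cells. Technovit 8100 is a hydrophilic glycol methacrylate that takes up water, and a short oligo is only about 6 kDa. In free solution it would diffuse 5 µm in well under a second, so even a thousandfold slowdown would mean roughly minutes. Binding to rRNA delays the advancing probe somewhat, but 2 µM provides a large excess and you are allowing two hours.

Optical losses over 5 µm of clear resin should also be small with a suitable mountant and modest laser power. Cells sliced at either face may give less total signal because part of the cell is missing, so compare intact cells or mean interior intensity.

Expect roughly uniform brightness per cell from top to bottom in all three cultures, with ordinary cell-to-cell scatter and the nonsense probe near background.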